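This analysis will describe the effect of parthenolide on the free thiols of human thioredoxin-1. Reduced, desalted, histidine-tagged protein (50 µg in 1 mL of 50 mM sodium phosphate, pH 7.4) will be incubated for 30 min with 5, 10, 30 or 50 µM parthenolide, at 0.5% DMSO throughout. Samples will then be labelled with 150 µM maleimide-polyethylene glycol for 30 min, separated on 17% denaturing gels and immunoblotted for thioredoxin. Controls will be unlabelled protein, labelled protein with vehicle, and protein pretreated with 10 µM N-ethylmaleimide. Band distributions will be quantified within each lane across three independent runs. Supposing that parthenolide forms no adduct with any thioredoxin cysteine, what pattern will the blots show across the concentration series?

Let's follow the thiols. We start with roughly 3.7 µM thioredoxin carrying five cysteines, so about 18 µM thiol. Desalting leaves the reductant behind, and some thiols may reoxidise, but time and DMSO are matched across tubes.

Next we add parthenolide, which by assumption occupies none. Could it change their reactivity by shifting the pH? It is a neutral lactone, and even complete hydrolysis would give only 50 µM acid against 50 mM phosphate. That is a shift of a few thousandths of a unit, so we can dismiss it.

We then add maleimide-PEG in roughly eightfold excess, and parthenolide has no thiol to consume it. Buried or oxidised cysteines may stay unlabelled, and heavily PEGylated species may transfer or bind antibody poorly, but those biases apply equally at every dose.

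So we expect the same upshifted band or ladder at 5, 10, 30 and 50 µM as with vehicle, with unchanged proportions and no progressive return towards the unlabelled band at roughly 13–14 kDa. The N-ethylmaleimide lane should shift towards fewer PEG additions, though only partly, because 10 µM can cap at most about half the thiols.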